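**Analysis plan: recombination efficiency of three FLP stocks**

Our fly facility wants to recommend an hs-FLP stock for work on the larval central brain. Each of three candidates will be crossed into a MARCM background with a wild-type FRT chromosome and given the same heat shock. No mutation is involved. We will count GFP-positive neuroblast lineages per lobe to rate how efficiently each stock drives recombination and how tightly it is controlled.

A green lineage appears whenever GAL80 repression ends. Recombination can remove the transgene, but central brain neuroblasts can also heritably stop expressing an intact copy. Raw counts would credit both events to FLP, overstating its efficiency and its leakiness.

We will therefore define a recombinant as a green lineage that has lost a GAL4-independent marker placed distal to the FRT on the GAL80 arm. Slides will be coded, and lineages retaining the marker will be reported separately.

Each stock will be examined with and without heat shock, alongside heat-shocked larvae lacking FLP, which reveal labeling that FLP did not cause. All lobes will count, including empty ones. The GAL80 insertion, single GAL4 copy, age, food, temperature, and genetic background will be matched.

Efficiency will be the number of verified recombinants per lobe after heat shock, and leakiness will be the same measure without it. If marker staining fails, we will subtract the no-FLP rate and label the result approximate. Because background differs widely among GAL80 insertions, users of other insertions should remeasure it.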